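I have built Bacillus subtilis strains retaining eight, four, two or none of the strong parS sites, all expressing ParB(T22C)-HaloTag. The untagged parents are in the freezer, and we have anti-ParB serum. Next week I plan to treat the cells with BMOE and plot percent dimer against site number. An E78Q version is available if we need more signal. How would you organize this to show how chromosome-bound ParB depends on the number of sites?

That plot would probably suggest that almost no ParB loads, even with eight sites. With normal hydrolysis, much of the protein in partition complexes apparently has an open gate, so T22C dimer stays near background throughout. E78Q would mislead you the other way, because it closes largely without parS.

Use ChIP-qPCR on the untagged, hydrolysis-proficient parents instead.

1. Precipitate fixed, sheared chromatin with your serum, starting with the eight-site and zero-site strains to establish the range.
2. Measure recovery relative to input at every parS position, its flanks and a distant locus. The zero-site strain supplies your baseline.
3. Add the two-site and four-site strains, without assuming that binding scales with site number.
4. For totals, perform ChIP-seq, ideally with a spike-in, and sum background-subtracted signal over whole enriched regions. Let the profiles set the boundaries, since a lower peak may simply be wider.
5. Label the HaloTag strains and check the trend against the fraction of fluorescence in foci.

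Plot relative occupancy against site number.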